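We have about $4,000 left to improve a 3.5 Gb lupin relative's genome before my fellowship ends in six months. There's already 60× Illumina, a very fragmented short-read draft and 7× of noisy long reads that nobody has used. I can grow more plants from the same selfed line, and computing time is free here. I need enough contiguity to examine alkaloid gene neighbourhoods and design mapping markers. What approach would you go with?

I'd spend the money on PacBio HiFi and assemble afresh. One good Revio cell yields roughly 80–100 Gb, or 23–29× for your genome, which is enough for a selfed line and should give megabase contigs. A cell plus library often costs $2,000–3,000, but get quotes and turnaround times now.

1. Sow plants this week. While they grow, run GenomeScope on the Illumina reads to check size and homozygosity, and look up your species' ploidy.

2. Keep plants dark for 48 hours, then flash-freeze several grams of young leaves, ideally from one individual. Isolate nuclei before extracting to reduce organelle DNA and metabolites. Aim for 5–10 µg, mostly above 40 kb, with A260/280 near 1.8 and A260/230 above 2. Freeze spare tissue, because extraction is the likeliest delay.

3. Submit by month two for a 15–20 kb library, holding back about $700 for a repeat preparation.

4. Assemble with hifiasm, using -l0 if the line is homozygous, and allow 256 GB of RAM and a day or two. Check it with BUSCO and with Merqury against your Illumina reads. Polishing is usually unnecessary.

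5. Locate known lupin alkaloid genes, such as lysine decarboxylase and RAP2-7, with miniprot, then annotate with BRAKER3. Any leftover money is well spent on leaf and stem RNA-seq.

6. Design markers in single-copy sequence. You'll need differences between the mapping parents, so budget for about 10× Illumina from the other parent if you lack it.

Nanopore R10 on PromethION at 30× or more is a good alternative if a local facility is cheaper or faster. I'd skip Hi-C, since neighbourhoods and markers don't require chromosomes.

Meanwhile, use the free computing to run MaSuRCA on the Illumina and 7× long reads. That draft will still be fragmented, but it lets you start on candidates and gives you a fallback. If you have no usable DNA by week eight, pay the facility to extract it.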